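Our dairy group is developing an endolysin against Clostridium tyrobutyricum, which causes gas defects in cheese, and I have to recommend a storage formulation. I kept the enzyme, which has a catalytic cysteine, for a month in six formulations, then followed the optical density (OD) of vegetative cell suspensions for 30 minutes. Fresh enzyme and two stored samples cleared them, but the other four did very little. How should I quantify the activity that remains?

Turbidity loss caused by an endolysin is often S-shaped, with a quiet opening phase that grows as the enzyme becomes more dilute or the buffer less suitable. A weakened sample can spend over an hour in that phase and still kill well. Your four poor samples could therefore be either delayed or inactive.

The change that matters most is to record for at least three hours, carrying on if the traces have not settled. That duration has little evidence behind it and may not suit your enzyme. Trim it only after watching the slowest sample finish.

Load fresh and stored enzyme at the same protein concentration onto cells at about OD 0.6. Take readings a minute apart, or closer initially if fresh enzyme falls too quickly, and shake briefly every five minutes. Follow enzyme-free cells with each formulation for the whole run, because they clear somewhat by themselves. Given the catalytic cysteine, duplicate the wells with 10 mM dithiothreitol. Improvement would not prove oxidation during storage, since reductant in the reaction can affect even previously reduced enzyme.

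Correct each trace using its control, then fit:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

The curve runs from plateau A1 down to plateau A2, is halfway at t0 and has a width set by τ. For every formulation, give both the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), next to the fresh values. Do not rely on fits to incomplete curves. An immediate drop gets a directly measured steepest slope and an unresolved lag. A flat line means only that no lysis appeared at that dose within that time.

Before recommending anything, check the uncorrected traces, as correction can distort final OD. Also count survivors anaerobically at roughly one and three hours, alongside controls of the same age, to learn whether storage postponed killing or abolished it.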